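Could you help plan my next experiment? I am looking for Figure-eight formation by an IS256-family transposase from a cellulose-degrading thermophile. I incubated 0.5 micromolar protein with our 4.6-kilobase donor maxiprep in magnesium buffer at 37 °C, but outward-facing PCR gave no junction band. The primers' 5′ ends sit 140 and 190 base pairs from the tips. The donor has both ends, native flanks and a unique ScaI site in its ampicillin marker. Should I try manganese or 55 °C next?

Change the donor's shape first. Your maxiprep is largely supercoiled, and an active transposase of this family can fail to make detectable junctions on it while working on the same DNA once linearized. A thermophilic origin does not guarantee that heat will help.

1. Digest the donor with ScaI, confirm complete cutting and clean it up before adding transposase.
2. Run this as your main reaction beside equal uncut donor, keeping your present buffer and sampling over time. The evidence comes from a single enzyme, so this checks whether yours behaves similarly.
3. Include a one-ended linear donor and a no-protein reaction.
4. Stop the reactions, then digest the uncut sample to equalize amplification. This late cut cannot replace the early one.
5. Look for 330 base pairs plus a spacer of roughly 6–8. Sequence a few dozen clones and match their spacers to your flanks.

If neither donor works, test the protein with precleaved ends that include the full subterminal binding site. Use a supercoiled target there, since integration can have the opposite preference.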